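Implanting colonised catheter pieces under rodent skin is supposed to show whether an antibiotic kills biofilm. An active drug can fail in intact tubes, probably because host tissue blocks their interiors, so investigators slit them lengthwise first.

Analysts who digest cellulose in acid can likewise get too little glucose from coarse powders, probably because the densely packed grains admit acid slowly. They grind the powder and soak it longer. Each apparent shortfall probably comes from sheltered material.

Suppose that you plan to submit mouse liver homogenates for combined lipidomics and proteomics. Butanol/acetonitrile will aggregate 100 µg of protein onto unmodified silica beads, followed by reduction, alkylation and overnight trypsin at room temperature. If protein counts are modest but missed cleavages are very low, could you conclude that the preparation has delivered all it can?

We wouldn't, because an agent working inward from a surface can leave the interior unsampled. Read trypsin for drug or acid, and aggregated protein for plugged tube or grain. You might accept an avoidably short list.

With cultured cells on these beads, heat-stable rapid trypsin at 60 °C finds about a quarter more proteins, probably through better access. Overnight digestion nevertheless has fewer missed cleavages, a score blind to unreleased protein. For liver this remains a suspicion, so send four equal aliquots per method. We'll compare overnight digestion with rapid trypsin at 1:10 enzyme:protein for 40 minutes at 60 °C. Switch if identifications and coverage rise with acceptable reproducibility.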